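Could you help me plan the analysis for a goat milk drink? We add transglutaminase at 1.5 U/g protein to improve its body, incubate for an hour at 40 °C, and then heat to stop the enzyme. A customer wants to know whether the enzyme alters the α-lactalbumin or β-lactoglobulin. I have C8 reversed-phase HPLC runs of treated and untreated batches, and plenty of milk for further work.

Most laboratories would compare the whey peak areas, but after transglutaminase treatment those can be maintained or enlarged despite real monomer loss. The suspected reason is that cross-linked protein shares their retention times. I cannot tell you how large the effect is in goat milk, so test it in your own drink.

First, make batches at 0, 0.75, 1.5 and 3 U/g with the same heating, and set aside an unheated portion.

Next, express each whey area relative to the heated zero-dose batch. An increase beyond normal scatter reveals interference, while an unchanged area leaves the question open.

Then do the essential experiment, which is to separate the batches by size on a non-reducing 4–20% SDS gel with milk protein standards, preferably caprine. Whey monomer bands that diminish with added enzyme indicate modification even if the C8 results look perfect. Calibrate the densitometry if your customer needs a figure.

Tell the customer that the monomers are preserved only if this measurement is precise enough to exclude a loss that matters to them. Make no promise about native folding, which the gel cannot assess.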